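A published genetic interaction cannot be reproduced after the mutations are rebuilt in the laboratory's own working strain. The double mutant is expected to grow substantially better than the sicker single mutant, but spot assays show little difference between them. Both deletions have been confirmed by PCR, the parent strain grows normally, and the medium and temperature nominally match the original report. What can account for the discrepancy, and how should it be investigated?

The likeliest explanations are a strain background difference or a spontaneous suppressor. If the sicker single grows better than published, suspect that it has acquired a suppressor or extra chromosome. If the double grows worse, suspect a background modifier (such as SSD1 in budding yeast) or an unrecognised suppressor in the published strain.

Dissect about 20 tetrads from a fresh double heterozygote and compare colony sizes by genotype immediately. Restored rescue implicates the earlier isolates, which should be replaced. Also run growth curves on several segregants, because tenfold spots hide moderate differences, especially on overgrown plates.

If rescue is still absent, test the original strains alongside, matching deletion boundaries, auxotrophies and medium ingredients. Should they behave as published, backcross their double to see whether rescue requires a third locus. If either background carries a tag, even an uninduced degron, compare the mutants with and without it. Tags can lower protein levels enough to alter mutants while the parent grows normally.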